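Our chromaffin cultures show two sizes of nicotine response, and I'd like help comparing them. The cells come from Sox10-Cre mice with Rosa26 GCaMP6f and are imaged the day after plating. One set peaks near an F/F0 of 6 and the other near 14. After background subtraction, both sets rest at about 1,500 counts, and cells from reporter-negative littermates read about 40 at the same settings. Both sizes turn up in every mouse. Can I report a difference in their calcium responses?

Compare the peak F/F0 values directly, and treat the gap as a difference in calcium response that deserves physiological follow-up.

Such ratios can mislead when cells express so little indicator that autofluorescence makes up much of their baseline, as is suspected in barely fluorescent TH-Cre cells. A true fold change R then reads as 1 + (R − 1) × G/(G + A), with G the resting indicator signal and A the autofluorescence. Your two sets are equally bright, however, and only about 40 of their 1,500 counts are autofluorescence. GCaMP supplies roughly 97% of the baseline in both, so the ratios need no correction and there is no reason to split cells by brightness.

You can proceed in the standard way.

1. Take F0 as the mean background-subtracted signal just before nicotine, and measure the peak in the same window for every cell. Apply your normal exclusions for movement and detector saturation.
2. Show the whole amplitude distribution, marked by mouse, and state how you separated the sets. Avoid testing the amplitude difference between groups that were defined by amplitude, since that is circular.
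3. Report the fraction of cells, peak ratio, time to peak and half-width for each set. Use animals as your replicates, or fit a model with cells nested within animals.
4. Check that response size does not follow distance from the perfusion outlet. Repeat the stimulus after recovery to see whether each cell stays in its set.
5. Apply high potassium to the same cells. If the gap closes, look at nicotinic receptors or their coupling to depolarization. If it persists, look at calcium channels and calcium handling.

In the paper, you can describe larger and smaller nicotine-evoked calcium signals. GCaMP responds nonlinearly, so keep the amplitudes in fluorescence units, and wait for marker staining before calling the sets distinct cell types.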